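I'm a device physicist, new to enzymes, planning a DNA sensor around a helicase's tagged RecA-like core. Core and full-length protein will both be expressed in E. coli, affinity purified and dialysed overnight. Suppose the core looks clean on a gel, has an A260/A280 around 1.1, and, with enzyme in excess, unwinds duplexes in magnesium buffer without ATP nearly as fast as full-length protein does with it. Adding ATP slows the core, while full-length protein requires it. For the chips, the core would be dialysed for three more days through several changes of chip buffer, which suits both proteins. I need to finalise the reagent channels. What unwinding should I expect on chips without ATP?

A helicase normally needs ATP to separate strands repeatedly. With enzyme in excess, however, one event per active molecule can give a complete signal, so the result does not establish sustained unwinding without fuel. The core could be trapping frayed strands by binding them, or the preparation could contain something that the gel misses.

The absorbance ratio favours taking the second possibility seriously. Pure protein gives about 0.6, whereas 1.1 suggests nucleic acid or roughly stoichiometric bound nucleotide. Affinity purification can retain either, and overnight dialysis need not remove a tightly held ligand. The core may therefore arrive from E. coli already loaded for a single round of action. Carried-over RNA or DNA could also assist by capturing released strands.

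Inhibition by added ATP does not exclude this. ATP binds magnesium and can change the core's grip on DNA, so extra ATP may hinder a reaction that bound nucleotide supports. A trace magnesium-dependent nuclease could also mimic unwinding and be slowed by ATP. The full-length protein's ATP requirement makes a shared contaminant less likely, although it does not exclude one specific to the core preparation.

The longer dialysis then becomes more than a buffer exchange. Three days with several changes gives bound nucleotide time to hydrolyse or escape, even while the protein stays folded. Long nucleic acids, nucleases and intrinsic strand binding would persist, so loss is not certain, but none of these would provide a dependable motor.

On the chips, expect weak or absent unwinding without ATP, with moderate confidence, and do not expect repeated turnover. Keep an ATP channel, with full-length protein as the working enzyme, since ATP may not rescue the core. Before reconsidering that layout, test core that has undergone the entire dialysis with DNA in excess, confirming on a gel that the released strands are intact.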